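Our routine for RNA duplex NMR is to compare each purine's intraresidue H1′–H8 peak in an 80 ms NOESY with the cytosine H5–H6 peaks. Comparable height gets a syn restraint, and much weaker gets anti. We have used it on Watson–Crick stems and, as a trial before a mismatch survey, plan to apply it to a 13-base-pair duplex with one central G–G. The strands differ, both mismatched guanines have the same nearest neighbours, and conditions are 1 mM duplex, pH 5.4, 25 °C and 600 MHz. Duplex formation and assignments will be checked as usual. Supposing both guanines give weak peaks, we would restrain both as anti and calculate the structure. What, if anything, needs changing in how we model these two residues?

Your rule rests on a large distance contrast. H1′–H8 is about 2.5 Å in a syn purine, similar to cytosine H5–H6, and about 3.7 Å in an anti purine, giving roughly a tenfold difference in NOE. Spin diffusion at 80 ms should not erase that in a duplex this small. However, distance governs peak volume, and height only follows volume when linewidths are similar.

That is reasonable in a Watson–Crick stem, but G–G commonly pairs with one guanine syn and the other anti. Because yours have the same nearest neighbours, neither has an obvious reason to be the syn partner. I would expect both arrangements to be populated, possibly almost equally. Having different strands lets you assign the guanines separately, but does not lock either arrangement in place.

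If the arrangements interconverted very quickly, each guanine would show about half a full syn NOE, which you might recognise as intermediate. Slower exchange is more deceptive. Suppose H8 shifts by 0.5 ppm between states, which is 300 Hz at your field, or about 1,900 radians per second. With equal populations, even an exchange rate of 10,000 per second adds about 30 Hz to the linewidth. A line normally 10 Hz wide becomes four times lower, bringing that half-strength peak to about an eighth of the reference height. This already looks anti, before any broadening of H1′.

The actual rate is unknown, but two weak peaks could therefore come from a pair in which one guanine is always syn. Confirming duplex formation and assignments would not exclude this. Nor would a well-converged calculation, since the restraints could simply force an anti–anti pair that is rarely present.

I would therefore leave both glycosidic angles unrestrained if weak heights are the only evidence. Before assigning them, compare their H8 linewidths and integrated H1′–H8 volumes with those of stem guanines, at 25 °C and at a substantially lower temperature. Lines that stay sharp with small volumes would support anti restraints. Selective broadening, splitting or excess volume would instead favour exchange, in which case calculate separate syn–anti and anti–syn models.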